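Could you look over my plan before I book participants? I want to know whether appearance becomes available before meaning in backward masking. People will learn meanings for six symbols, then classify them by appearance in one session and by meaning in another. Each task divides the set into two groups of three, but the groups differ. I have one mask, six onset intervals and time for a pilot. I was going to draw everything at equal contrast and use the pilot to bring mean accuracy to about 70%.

Spend your pilot on equalising present/absent detection symbol by symbol. Your mask may erase some symbols more thoroughly than others. If those belong together in one task, an apparently empty display tells participants what to answer there. A mean of 70% would reveal none of this.

Ask only whether anything appeared, leaving half the trials empty. Mix all symbols over intervals running from chance to ceiling, and vary the mask's position slightly so that overlap cannot give targets away. For each person, symbol and interval, take z(hit rate) minus z(false-alarm rate), using the common empty trials. Put bootstrap intervals on these d′ values.

Concentrate on the middle of the range, and see whether the weak symbols fall into one response group. Strengthen their contrast or strokes, swap them out or try another mask. Then measure again.

To decide when to stop, calculate (c − 0.5)(b − a)/2. Here a and b are the chances of seeing the harder and easier groups, and c is the tendency to guess the harder group when nothing is seen. At worst, a mismatch of 0.1 yields 2.5 percentage points, which matters if you expect an effect of three.

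Next, pick shared intervals where neither task is at floor or ceiling, and leave each symbol's settings unchanged between sessions. The approach is largely unvalidated, so include detection trials again and review each symbol's errors.

Finally, model each person's accuracy as s + (1 − s)g, with s = 1 − exp(−(interval/α)^β) and g the chance of guessing that symbol's answer in that task. Share β, and fit a separate curve for seeing absence on blanks. Use AICc to compare an α per symbol with an α per task. A win for symbols means that the gap needs no processing difference to explain it.

Use a different curve if masking is U-shaped, and remember that equally detectable symbols can still have unequally difficult features.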